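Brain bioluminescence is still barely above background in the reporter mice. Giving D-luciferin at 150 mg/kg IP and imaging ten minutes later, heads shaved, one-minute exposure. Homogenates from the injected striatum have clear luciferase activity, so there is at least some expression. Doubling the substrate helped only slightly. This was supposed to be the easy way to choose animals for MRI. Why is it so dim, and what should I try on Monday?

Your likeliest problem is substrate delivery. D-luciferin crosses the blood-brain barrier poorly and is actively pumped out, so doubling it buys little. On Monday, try CycLuc1, which works with ordinary firefly luciferase and typically gives several times more brain signal.

Give 100 µL of 5 mM IP, roughly 7.5 mg/kg, following the supplier's solubility instructions. Image every five minutes for half an hour with an open filter, f/1, high binning and three-minute exposures. Compare with D-luciferin in the same mice a day apart at identical settings. A big jump points to delivery.

If it stays dim, check these in order:

- Tissue may be absorbing the light, since the striatum is deep and pigmented skin blocks light even after shaving. Depilate, and try AkaLumine-HCl (TokeOni), whose near-infrared emission penetrates better.
- Expression may be sparse, since homogenate assays are very sensitive and supply excess substrate and ATP. Image a fresh slice in luciferin and stain for luciferase. Few positive cells would send me back to the injection or vector.
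- You may be imaging too early after injection if this is AAV, which usually needs three to four weeks.

If CycLuc1 won't arrive in time, give D-luciferin IV and image immediately. Before excluding any animals from MRI, check a few against histology, because dim mice may still express well.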